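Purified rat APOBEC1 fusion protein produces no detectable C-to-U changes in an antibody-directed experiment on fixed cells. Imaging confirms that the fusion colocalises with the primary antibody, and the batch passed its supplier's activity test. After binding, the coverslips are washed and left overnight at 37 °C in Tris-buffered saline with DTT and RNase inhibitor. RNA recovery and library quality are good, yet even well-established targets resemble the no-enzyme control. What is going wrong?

The likeliest culprit is the Tris-buffered saline. It contains about 150 mM NaCl, and even half that can suppress purified rat APOBEC1, possibly by weakening RNA binding. Colocalisation shows that the fusion arrived, but the supplier's test probably says little about its activity in your buffer.

Keep your binding and washing steps in saline, on ice, where salt and cold help prevent premature editing. Then rinse twice in cold low-salt buffer (10 to 20 mM Tris, pH 7.5, with about 20 mM NaCl, 1 to 5 mM DTT and RNase inhibitor) and incubate in it overnight at 37 °C. The rinses matter because residual saline adds up in a small drop. Use a humid chamber, as overnight evaporation also concentrates salt.

Not every fusion may be this sensitive, so before making more libraries, test yours on a synthetic RNA with cytidines in an AU-rich context, comparing TBS, low-salt buffer and the supplier's buffer overnight at 37 °C. Sanger sequencing of the RT-PCR product is enough, and T peaks of around a quarter of the signal count as success. Failure only in TBS confirms a buffer problem, while failure in all three suggests the enzyme has deteriorated and needs replacing.

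If it edits free RNA in low salt but still fails on coverslips, suspect that fixation has made the RNA inaccessible. Try 0.5 to 1% formaldehyde for 10 minutes, or methanol if the antibody tolerates it. Also image after the overnight step to check that the fusion stays bound. Deep amplicon sequencing of two or three established targets against the no-enzyme control will tell you cheaply when it is working.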